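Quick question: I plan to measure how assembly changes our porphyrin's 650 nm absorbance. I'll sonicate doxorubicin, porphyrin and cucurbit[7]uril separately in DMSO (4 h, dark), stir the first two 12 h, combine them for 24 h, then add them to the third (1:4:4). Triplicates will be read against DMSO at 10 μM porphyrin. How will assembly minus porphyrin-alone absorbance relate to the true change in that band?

Absorbances add, so the assembly reading at 650 nm is the porphyrin in its new environment plus whatever doxorubicin and cucurbit[7]uril contribute there. The DMSO blank removes only solvent and cuvette. Subtracting porphyrin alone therefore leaves the true change plus any signal from the two partners, and I need to think about how large that could be.

Could the cucurbituril be adding absorbance? It is built from glycoluril units joined by methylene bridges, with urea carbonyls but no extended conjugation. Its electronic absorption lies far into the ultraviolet, and it has nothing that absorbs red light. At your ratio it is also only about 10 μM, or roughly 12 μg/mL, and dissolved molecules of that size scatter negligibly. In a clear solution its contribution is effectively zero.

Doxorubicin is coloured, but its band peaks around 480 to 500 nm and has essentially died away by 650 nm. Taking the ratio in the order you list, it is only 2.5 μM. Even allowing a tail of 100 per molar per centimetre, that gives about 0.0003 absorbance units in a 1 cm cell.

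For comparison, a typical free-base porphyrin's last Q band has an extinction coefficient of several thousand, so I'd roughly expect 0.03 to 0.08 at 10 μM. That is at least a hundred times larger, and the partners' contribution is down around the noise of an ordinary spectrophotometer. Both samples have the same porphyrin concentration and solvent, so they compare directly.

Your difference will therefore equal the true change in the porphyrin's 650 nm absorbance, within measurement error, with no carrier correction needed. A positive value means it absorbs more there on assembly, and a negative value means less. Report the mean difference with the uncertainty from your triplicates, and divide by the porphyrin-alone reading if you want the fractional change.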